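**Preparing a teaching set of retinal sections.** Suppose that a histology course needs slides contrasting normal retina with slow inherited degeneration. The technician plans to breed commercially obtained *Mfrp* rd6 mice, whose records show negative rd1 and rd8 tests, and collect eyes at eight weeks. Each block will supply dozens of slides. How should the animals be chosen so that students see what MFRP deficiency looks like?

A hastily chosen block could teach a whole class that MFRP deficiency destroys the outer nuclear layer within two months. In rd6 mice, that layer thins slowly. Commercially derived colonies can, however, also carry *Pde6b* rd10, and homozygotes lose the layer by six weeks. Their retinas also detach, which is easily dismissed as a sectioning artifact.

Neither the records nor the fundus will exclude these animals. The rd1 test examines exon 7, while rd10 lies in exon 13, and affected mice still develop the familiar white spots. Two carriers produce about one such pup in four.

Choose donors through their parents' genotypes. Sanger sequence *Pde6b* exon 13 in each breeder, read c.1678C>T on the coding strand, and retain C/C mice. If a T appears, first try a tested C/C replacement, or outcross and select rd6 homozygotes lacking rd10.

Without genotyping, use optical coherence tomography at four and six weeks to find homozygotes, though it cannot identify carriers. Reject pups with severe thinning or detachment, retire both their parents, and cut the teaching set from unaffected animals.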